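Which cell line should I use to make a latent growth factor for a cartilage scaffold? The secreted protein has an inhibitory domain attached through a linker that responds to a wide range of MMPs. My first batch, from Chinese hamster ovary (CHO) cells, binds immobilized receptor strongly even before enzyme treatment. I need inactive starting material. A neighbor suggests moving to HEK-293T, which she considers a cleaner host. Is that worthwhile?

That move may not help. HEK-293T expresses MMP-2, -11, -15, -16 and -17 and can leave a protein with your sort of linker almost entirely activated. Count on marimastat for only a partial reduction. Eliminating all five genes is the route to complete masking in that line.

The evidence is limited, concerns membrane protein, and is mixed across labs, so check your secreted factor directly. Express a matched-length 3C protease linker variant in CHO. If it also binds untreated, strengthen the inhibitory domain. If only your original binds, blot it for a smaller, already cleaved species.

Should CHO prove responsible, profile its entire MMP family by RT-qPCR, since the human list may not apply. Knock out the expressed candidates using Cas9 with three guides apiece, sequence single-cell clones, and check yield with unmasked factor. An existing five-gene HEK-293T knockout could save you that work.

At equal protein input, (untreated − mock)/(unmasked − mock) should fall to the 3C variant's level, and digestion should restore binding. Keep your cell-free assay for this test, because reporter cells could also cut the linker.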